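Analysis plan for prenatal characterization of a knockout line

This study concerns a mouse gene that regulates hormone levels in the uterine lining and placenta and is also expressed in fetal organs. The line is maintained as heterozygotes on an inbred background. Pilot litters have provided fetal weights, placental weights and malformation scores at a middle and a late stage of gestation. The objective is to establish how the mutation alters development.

The conventional analysis treats wild-type littermates as normal, which cancels any disturbance common to a mutant pregnancy. Those controls could themselves be delayed or malformed.

We will therefore run wild-type × wild-type matings concurrently with intercrosses for each stage, drawing breeders of similar age and parity from one colony. Their offspring will form a fourth group, never merged with intercross wild types. Pilot variance between litters will set the number of dams, and scorers will be blind to group.

The model will be outcome ~ cross + genotype + sex + litter size, with a random intercept for litter. Stages will be fitted separately because effects can reverse. We will report three contrasts with confidence intervals.

1. Null minus wild-type littermate will measure the effect of fetal genotype.
2. Wild-type littermate minus offspring of wild-type parents will measure the effect of the cross.
3. Their sum will measure the total abnormality.

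Support for such shared effects is limited to one gene and background, so the second contrast is our own check. If it lies tightly around zero, littermates will serve for that outcome. Otherwise we will review mating times and litter sizes and present both baselines.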